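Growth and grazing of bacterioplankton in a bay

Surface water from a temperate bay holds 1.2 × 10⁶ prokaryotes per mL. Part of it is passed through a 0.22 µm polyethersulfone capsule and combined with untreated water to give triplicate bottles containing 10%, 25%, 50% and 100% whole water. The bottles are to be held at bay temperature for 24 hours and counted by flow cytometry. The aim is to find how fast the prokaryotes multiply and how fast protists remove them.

Begin by including the cells in the diluent in every starting abundance. Fresh filtrate of coastal water commonly retains about a tenth of the original prokaryotes, because small and slender cells pass the membrane. For whole-water abundance N, whole-water fraction D and passage fraction f:

N₀ = N × [D + (1 − D) × f]

For polyethersulfone, plan on f = 0.12 and allow 0.09-0.15. The 10%, 25% and 50% bottles will then start near 2.5, 4.1 and 6.7 × 10⁵ cells per mL. Simply multiplying N by D would inflate their growth rates by about 0.73, 0.31 and 0.11 per day. Since the error is largest in the most dilute bottles, it exaggerates both growth and grazing.

The default rests on limited coastal evidence and varies with membrane material, so follow it with measurements.

1. Determine f as the filtrate count divided by the whole-water count, using the actual capsule and filtration volume. Repeat this for each batch, since abundance and environmental conditions are poor guides to passage.
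2. Set the cytometer threshold to capture dim cells. Those that pass average about 0.02 µm³ and mostly contain little nucleic acid. Never subtract the filtrate as a blank.
3. Count each mixture at time zero and check it against the formula.
4. Incubate a bottle of filtrate alone, because its cells can grow.
5. Calculate ln(Nₜ/N₀)/t from measured counts and regress it against D, which still represents relative grazer abundance. The intercept gives growth, and the negative of the slope gives grazing.

When interpreting the rates, remember that dilution also changes the community. Filtrate is enriched in Pelagibacterales, small Actinobacteriota and Marine Group II archaea. If cleaner diluent is essential, try a finer filter and count again, since some bacteria pass even 0.1 µm.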